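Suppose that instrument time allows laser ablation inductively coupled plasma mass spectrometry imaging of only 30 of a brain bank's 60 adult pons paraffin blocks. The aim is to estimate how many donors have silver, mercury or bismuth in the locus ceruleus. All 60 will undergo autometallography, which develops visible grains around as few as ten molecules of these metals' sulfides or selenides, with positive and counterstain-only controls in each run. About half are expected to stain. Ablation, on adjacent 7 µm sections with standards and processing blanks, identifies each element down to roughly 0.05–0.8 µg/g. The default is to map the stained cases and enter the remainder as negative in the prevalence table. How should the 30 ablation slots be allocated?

The default treats staining as a screen that catches everything ablation could find, and on sensitivity alone that looks reasonable. A 7 µm slice through a neuron 30 µm across represents about 5 ng of tissue, so mercury at 0.1 µg/g amounts to over a million atoms. A method needing clusters of ten has an enormous margin.

That margin, however, applies only to metal in a form that catalyzes grain growth. Methylmercury, or metal bound to protein thiols or neuromelanin, need not provide accessible sulfide or selenide clusters, whereas ablation detects the retained element whatever its chemistry. Even slight conversion to clusters might produce staining, but nothing stated establishes that this happens for all three metals in every donor. The positive controls show only that development worked, and the counterstain-only controls help distinguish pigment from grains. Neither validates a negative result.

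The gap could matter considerably. If a third of the unstained donors contain detectable metal, prevalence would be about 67% rather than 50%, and the default could never reveal it. Mismatch between adjacent sections is less troubling, since the neurons are several sections thick and the outcome is scored per donor. Contamination from processing is addressed by the blanks.

Moving every slot to the unstained group would also fail, because grains do not identify the element. Stained cases may also fall below ablation's limits, so a blank map would not refute their staining. Both groups need sampling, and with similar sizes and unknown detection rates, an even split is sensible. Fifteen unstained cases would almost certainly expose a one-in-three miss rate, although they could overlook a few positive donors.

I recommend staining all 60, then ablating 15 randomly chosen stained blocks and 15 randomly chosen unstained blocks. Estimate each element's prevalence above its detection limit by weighting the two detection rates by group size, with confidence intervals, and report staining prevalence separately.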